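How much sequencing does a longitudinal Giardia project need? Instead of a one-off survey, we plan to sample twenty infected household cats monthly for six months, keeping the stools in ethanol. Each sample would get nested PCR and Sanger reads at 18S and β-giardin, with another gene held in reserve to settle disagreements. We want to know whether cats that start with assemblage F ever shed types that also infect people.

Keeping a third gene as a tiebreaker is common, but it leaves untested the samples in which B sits behind an agreement. Cat faeces can give tidy F reads at 18S and β-giardin yet give B at glutamate dehydrogenase (GDH). My bet is that the assays prefer different assemblages, though luck with a few template copies could do it too.

Put GDH on every sample from the first visit onward, and check that your 18S fragment spans the 5′ positions that identify F. GDH will work only about one time in five, but it catches B that the other two miss. When genes conflict, repeat them beside blanks. I'd start by logging every assemblage seen, without trying to call it a coinfection or a recombinant.

Take particular care over timing. B appearing in month three need not be a new infection, since earlier samples could have held it undetected, especially where GDH failed. Run three loci at all six visits, list which gave sequence, and report "first detected" instead of "acquired".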